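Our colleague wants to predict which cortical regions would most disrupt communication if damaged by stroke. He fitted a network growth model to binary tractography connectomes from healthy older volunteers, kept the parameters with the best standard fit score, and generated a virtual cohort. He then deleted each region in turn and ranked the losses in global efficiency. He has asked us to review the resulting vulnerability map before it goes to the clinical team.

The map depends on hubs and long shortcuts being in the right anatomical places, and the fitting established neither. The standard score, max(KS), is more sensitive to short connections being moved than to long ones, although moving long ones changes the hubs more. His virtual patients could therefore fit well while having the wrong vulnerable regions.

Before interpreting any deletion, he should count the real edges longer than about 90 mm and calculate what fraction each synthetic network contains. He should repeat this for 30–90 mm and under 30 mm, also giving the proportion of synthetic edges in each band that are spurious. Pooling the bands would let good local recovery conceal almost total long-range failure.

Next, he should correlate synthetic and empirical degree ranks across regions. Pairs of his real volunteers, at equal density and parcellation, supply the target range for both that correlation and max(KS).

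If the cohort falls short, he should run the deletions on the measured connectomes and revise the wiring rule. Picking different samples with another score is unlikely to put the hubs back.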